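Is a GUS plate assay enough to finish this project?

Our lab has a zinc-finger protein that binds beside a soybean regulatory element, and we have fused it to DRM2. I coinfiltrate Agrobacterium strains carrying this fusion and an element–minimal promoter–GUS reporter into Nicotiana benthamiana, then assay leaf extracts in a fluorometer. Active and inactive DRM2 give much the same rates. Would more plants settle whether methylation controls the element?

What stands out is that your only editor adds methylation, in a host that may already have methylated the reporter. More plants cannot reveal a response if no sites remain to be filled.

Try taking methylation off with dCas9 fused to the human TET1 catalytic domain. Use a central guide and end guides in separate infiltrations, as editing from a flanking site may miss the relevant cytosines. Include scrambled guides, dead TET1 and unfused dCas9 on the same leaves to distinguish editing from binding.

Divide the targeting/scrambled GUS ratio for active TET1 by that for dead TET1, then test the logarithm against zero across plants. A negative logarithm means the element benefits from methylation, while a positive one means methylation restrains it.

Support for this explanation is slim, and your DRM2 could simply be weak. Bisulfite sequencing of control and edited reporters will distinguish the two. A low baseline calls for a working methyltransferase. A saturated one calls for moving that test to methylation-free budding yeast, where missing plant regulators make negative results inconclusive.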